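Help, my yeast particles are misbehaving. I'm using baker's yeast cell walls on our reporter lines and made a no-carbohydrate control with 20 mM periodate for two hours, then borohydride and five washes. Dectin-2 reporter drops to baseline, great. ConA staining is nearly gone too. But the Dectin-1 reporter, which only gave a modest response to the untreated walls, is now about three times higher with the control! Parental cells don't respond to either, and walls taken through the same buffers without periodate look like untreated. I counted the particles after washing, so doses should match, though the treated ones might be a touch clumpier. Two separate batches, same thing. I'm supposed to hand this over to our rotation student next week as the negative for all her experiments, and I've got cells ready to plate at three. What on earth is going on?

You've almost certainly unmasked beta-glucan. Periodate destroys the outer mannan, hence the lost Dectin-2 and ConA signals, but beta-1,3-glucan lacks the adjacent hydroxyls it attacks. Dectin-1's ligand survives and is now easier to reach. Clumping might contribute, but is unlikely to explain a threefold rise.

Go ahead and plate at three, comparing treated and mock walls:

- Preincubate the Dectin-1 reporter for 30 minutes with blocking antibody at about 10 µg/mL or laminarin at 100 to 500 µg/mL. The response should collapse. Include blocker alone, since some laminarin stimulates.
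- Sonicate briefly, recount and run three or four doses. If the gap persists, clumping isn't the explanation.
- Stain with Dectin-1-Fc or anti-beta-1,3-glucan, if you have either. Brighter single particles after treatment would directly confirm unmasking.

Don't hand this over as a no-carbohydrate negative. Label it "mannan-oxidized, glucan-exposed walls", which makes a useful Dectin-2 negative and Dectin-1 positive. Warn her that it may stimulate macrophages and dendritic cells more than untreated walls do.

For a general negative, give her similarly sized BSA-blocked polystyrene beads, plus receptor blockade for specificity. If she needs a wall-derived Dectin-1 negative, try beta-1,3-glucanase digestion, but validate it first because the particles may fall apart.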